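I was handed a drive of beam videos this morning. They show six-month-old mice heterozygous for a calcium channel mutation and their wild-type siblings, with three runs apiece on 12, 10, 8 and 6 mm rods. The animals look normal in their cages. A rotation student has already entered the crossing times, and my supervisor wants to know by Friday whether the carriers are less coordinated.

Each of these times arose from a mouse reaching the end by whatever means it could. One that struggles to balance may flatten down and crawl, sometimes at walking speed, leaving an ordinary number in my table.

So I need the files blinded and every run classified first. Paws on top with the belly clear will mean walking, dragging or clasping will mean crawling, and falls, jumps or rescues will mean failure. My main outcome is each mouse's walks over all its attempts.

I cannot predict whether the middle rods or the narrowest will be informative. At each, I'll compare how many mice per genotype walked at least twice, using Fisher's exact test at 0.0125 to allow for four rods. Times and slips come afterwards, split by style, with crawlers retained.

Does crawling cost our mice any time? Other labs' results are mixed, and the concealment evidence comes from just one line, so I'll compare both styles on each rod. Before blaming coordination, I'll also want weights, hanging wire scores and ladder stepping patterns.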